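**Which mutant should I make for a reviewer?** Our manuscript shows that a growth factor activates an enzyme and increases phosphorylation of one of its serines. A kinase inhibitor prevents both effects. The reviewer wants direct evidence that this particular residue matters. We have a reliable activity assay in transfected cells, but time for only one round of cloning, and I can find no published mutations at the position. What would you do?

Most people substitute alanine and show that activation disappears, but the same result appears when alanine simply breaks the enzyme. Normalizing each construct to its own baseline hides the difference.

Use your one cloning round to make both alanine and glutamine. Glutamine is bulkier, but it is polar, uncharged and cannot be phosphorylated. For phospholipase D1, S505Q is the useful mutant because it retains the resting activity that S505A reportedly loses. That is slender evidence for other proteins, so let your assay choose.

Before adding growth factor, match expression and divide the mutant's activity above empty vector by wild type's activity above empty vector. Accept a ratio close to one given your replicate spread, and reject one close to zero. Alanine is fine if it passes. If neither passes, neither can answer the reviewer.

Then compare the accepted mutant with wild type, treated and untreated, showing absolute activities and fold changes. An intact baseline with no rise supports your claim, as long as the kinase is still activated and the mutant's phosphorylation falls.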